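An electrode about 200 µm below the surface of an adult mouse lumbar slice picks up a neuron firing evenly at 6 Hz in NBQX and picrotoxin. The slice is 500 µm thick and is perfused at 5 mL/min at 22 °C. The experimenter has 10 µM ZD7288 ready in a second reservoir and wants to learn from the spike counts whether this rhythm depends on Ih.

Let B(t) be the fraction of Ih blocked after t minutes. The neuron retains I(t) = I(baseline) × [1 − B(t)], and its firing rate is some unknown function of that remainder. The question concerns firing with no Ih, so continued spiking answers it only when B is close to one.

The unknown function may be nearly flat over a wide range, which means a constant rate cannot establish B. Nor can bath exchange, since the drug must still reach and act on a buried cell.

We therefore rearrange to B(t) = 1 − I(t)/I(baseline) and measure it. Clamp a few equally deep neurons under the same conditions, deliver 1.5-second steps from −60 to −130 mV, and subtract instantaneous from steady-state current. Read firing once B plateaus near one.

Expect that to take roughly 70–90 minutes, an estimate with little data behind it. Lacking your own curve, perfuse for 90 minutes and count the last five. A rate of 1.2 Hz or less, 20% of control, supports dependence without proving it, provided the unit was not lost and vehicle recordings hold up.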